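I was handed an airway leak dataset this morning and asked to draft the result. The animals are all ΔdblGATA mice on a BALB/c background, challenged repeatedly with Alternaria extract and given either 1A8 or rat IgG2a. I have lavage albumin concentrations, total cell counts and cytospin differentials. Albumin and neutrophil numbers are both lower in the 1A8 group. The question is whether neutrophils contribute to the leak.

A fungal allergen plus 1A8 makes me pause. In lungs with type 2 inflammation, eosinophils can express Ly6G and be lost along with neutrophils. In wild-type animals I would count them and, if they had fallen, ask for an anti-CCR3 comparison before assigning the effect.

These are ΔdblGATA mice, though, which lack eosinophils. Neither group had an eosinophil population for the antibody to remove, so its loss cannot explain the albumin difference. An extra depletion arm would use animals and answer nothing.

I will do the ordinary analysis. For each mouse, I multiply total lavage cells by the neutrophil fraction on the cytospin. Morphology suits this job because bound 1A8 cannot hide a cell from the microscope as it can from a Ly6G stain. Percent depletion is 100 × (1 − mean treated count / mean isotype count). Then I compare albumin between groups, with the mouse as the unit, and give the difference with its confidence interval.

If that difference holds, my draft will say that neutrophils contribute to Alternaria-induced leak in this strain.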